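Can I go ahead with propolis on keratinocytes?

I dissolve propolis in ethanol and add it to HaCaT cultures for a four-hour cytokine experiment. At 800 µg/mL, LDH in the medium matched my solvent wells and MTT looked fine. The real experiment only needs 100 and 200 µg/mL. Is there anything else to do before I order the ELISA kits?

Best answer: Yes, test 100 and 200 themselves. Damaging constituents might fall out of solution at 800, leaving a leakage peak lower down that early MTT can miss. This pattern rests on one plant extract, so propolis may differ.

Halve from 800 to 12.5 µg/mL, matching ethanol throughout. At four hours, express LDH as 100 × (sample − solvent) / (fully lysed − solvent). Keep only concentrations beneath the lowest that exceeds 10%. Also read cell-free mixtures at 370 nm before and after a gentle spin. A growing fractional drop signals precipitation.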